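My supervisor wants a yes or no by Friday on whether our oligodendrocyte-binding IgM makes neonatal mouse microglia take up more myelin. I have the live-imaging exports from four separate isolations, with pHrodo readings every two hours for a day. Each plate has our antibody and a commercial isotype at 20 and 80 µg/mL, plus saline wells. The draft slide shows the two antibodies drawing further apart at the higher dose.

Which curve is moving, though? The gap would also widen if more isotype meant less uptake. Control IgM can suppress this signal, and if it halved it, an antibody with no activity would look twice as good. Saline has to anchor my answer.

I'll subtract background and take the area under each time course. For every isolation and dose, I need ours over saline, isotype over saline and ours over isotype. I'll log those ratios, get confidence intervals across the four isolations and transform back. I'll also test each antibody's saline-normalized dose slope against zero.

Friday's answer is yes only if the interval for ours over saline stays above 1. I can add the word "specific" if ours over isotype does likewise. Beating the isotype alone means "not shown". All three ratios belong on the slide.

I shouldn't presume that our isotype suppresses, since that observation rests on one lab's experience with one reagent. If it tracks saline, the comparisons will agree. Otherwise, I'll order a different nonbinding IgM to check.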